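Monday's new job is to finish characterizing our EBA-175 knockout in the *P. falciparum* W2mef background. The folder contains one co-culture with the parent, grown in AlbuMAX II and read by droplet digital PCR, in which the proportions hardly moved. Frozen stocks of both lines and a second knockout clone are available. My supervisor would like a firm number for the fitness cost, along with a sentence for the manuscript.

Before writing that sentence, I notice that everything in the folder comes from one supplement. A ligand deletion can look almost free in AlbuMAX and still be rapidly outcompeted in human serum. The existing design could have missed that, and repeating it would only sharpen the AlbuMAX estimate. I need both media running together.

I'll make a single base of RPMI 1640, HEPES, glutamine and hypoxanthine, then finish portions with either 10% human serum or 0.5% AlbuMAX II. The serum must be non-immune and compatible with the blood group of the cells. If there is enough, I'll add a half-and-half arm, where an in-between cost would point to the supplement. Lots stay constant, and every arm gets the same blood and treatment.

Parent and knockout first need two cycles apart in each medium, or I might measure their adjustment to the change. Then I'll combine synchronized rings 1:1 in triplicate 5 mL cultures at 5% hematocrit and 1% parasitemia. I'll feed daily and cut back regularly to 1%. Pellets come off on day zero and every second day through day fourteen, because an endpoint alone could fall after the loser has gone.

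I'll check the droplet assay against known DNA ratios and keep only knockout fractions, p, within its quantifiable range. Each well gets the fit ln[p/(1−p)] = a − s × t, with t in 48-hour cycles and s as the cost. The manuscript gets s for every medium, plus a test of the cycle-by-medium interaction.

EBA-175 may turn out to be indifferent to the supplement, as the effect is unexplained and has been little tested across ligands. I'll include the second clone in both media and repeat with different serum and a different erythrocyte donor. Close agreement would let us return to AlbuMAX for later work. Either way, my sentence will specify the media and make no claim about patients.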